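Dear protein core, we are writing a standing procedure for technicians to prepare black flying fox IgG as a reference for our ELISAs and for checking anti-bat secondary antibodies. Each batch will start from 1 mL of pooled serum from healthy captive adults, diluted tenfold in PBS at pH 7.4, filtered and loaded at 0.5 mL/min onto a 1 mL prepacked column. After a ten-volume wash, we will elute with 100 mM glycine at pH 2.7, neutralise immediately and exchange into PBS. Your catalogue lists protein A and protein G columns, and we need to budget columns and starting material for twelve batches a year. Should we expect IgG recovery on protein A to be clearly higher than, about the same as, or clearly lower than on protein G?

My first instinct is that both ligands bind mammalian IgG, so recovery should be similar. But that generalises from species such as humans and rabbits, and I need to consider what a flying fox antibody meets on each column.

Capacity is unlikely to separate them. Assuming a typical 10 mg of IgG per mL of serum, the load fits within the roughly 20 mg or more that either column usually holds. Glycine at pH 2.7 should release most IgG from both, and immediate neutralisation limits damage. Albumin binding is normally engineered out of recombinant protein G. Protein A might collect some IgM through its Fab region, but that would add protein without adding IgG.

That leaves capture and washing. Each molecule arrives diluted, has about two minutes to bind, and must then stay put through ten volumes of PBS. A tight binder will manage, while a weak one will leak away. Weak protein A binders often need higher pH and high salt, and this procedure offers neither.

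So is this IgG likely to bind weakly? Both ligands contact the junction of the CH2 and CH3 domains, but protein A relies more on hydrophobic contacts and can be defeated by a single substitution, as in most human IgG3. Protein G tolerates a wider range of species and subclasses. Among the bats' broad relatives, horses and ruminants favour protein G, while dogs, cats and pigs bind protein A well. Ancestry therefore cannot settle it, but I see more ways for protein A to lose a major subclass under these conditions, and pooling animals would not correct that.

I expect recovery on protein A to be clearly lower, with about 60% confidence, and similar recovery is the main alternative. I would budget for a reusable protein G column and 12 mL of serum a year, and run the first batch's flow-through on a gel to confirm IgG depletion before fixing the procedure.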